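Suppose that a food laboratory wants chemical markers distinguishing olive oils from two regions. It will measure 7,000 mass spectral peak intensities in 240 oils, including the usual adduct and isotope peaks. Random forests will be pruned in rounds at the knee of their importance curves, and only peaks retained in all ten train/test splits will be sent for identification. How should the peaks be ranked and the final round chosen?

Notice that the selection works like ten sieves in series: whatever is lost at any one is missing at the end. The yield of such a process depends heavily on how consistently items are graded. Near-duplicates make matters worse, since they can displace one another without changing a model's performance.

Here, several peaks may represent one compound. If different splits favour different peaks, a good regional marker may never reach identification, although every forest assigns the oils correctly.

The choice of importance metric can therefore govern whether there is a shortlist at all. With similarly correlated microbiome features, averaged Gini can select more reproducibly than SHAP. That finding varies among laboratories, and its extension to spectra is a conjecture. The analyst should apply both to one set of splits and compare the number of times each peak is retained.

For the Gini ranking, fit 20 forests per training set with separate seeds and validation subsets, and average their normalised importances. Keep the peaks above the knee and refit, for no more than five rounds. Weigh list size alongside median AUC. Where the regions are easily told apart, late rounds can shed informative peaks with accuracy intact, so inspect the earlier lists before sending a very short one for identification.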